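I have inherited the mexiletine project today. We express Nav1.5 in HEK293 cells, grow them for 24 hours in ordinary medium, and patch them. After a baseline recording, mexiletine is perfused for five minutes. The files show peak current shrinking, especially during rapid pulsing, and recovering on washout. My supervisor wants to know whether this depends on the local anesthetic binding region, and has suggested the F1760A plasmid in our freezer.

Is F1760A the right plasmid? It would be a poor first choice if I were explaining a gain in current after a day of culture with mexiletine. That chaperone-like effect persists in F1760A and is lost in Y1767A, so the familiar mutant could make the region look irrelevant.

Our cells, though, spend their 24 hours without drug. They first meet it on the rig, and their current falls within minutes. This is acute block, for which F1760 is the main determinant. I will use the plasmid we have.

1. I will verify the construct by sequencing and transfect it alongside wild type on several separate days.
2. I will compensate series resistance and lower external sodium if the currents are too large to clamp, since voltage errors would distort the apparent block.
3. I will measure steady-state inactivation for both constructs and choose a holding potential at which both are fully available. Otherwise, a gating shift could pass for altered drug sensitivity.
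4. In each cell, I will record infrequent test pulses and a 10 Hz train, repeat both once the drug effect is steady, and wash out. Vehicle perfusions will tell me how much rundown to allow for.
5. I will calculate tonic block as 1 − (peak in drug / baseline peak). For use dependence, I will divide the last peak in each train by the first, with and without drug.
6. I will set cell numbers from pilot variance and compare the drug effect between constructs, with cells nested within transfections.

I expect use-dependent block to be much weaker in F1760A, although some resting block may remain. If that happens without a gating change large enough to explain it, I can report that the result supports action at the local anesthetic site. I will start the plasmid preparation tomorrow.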